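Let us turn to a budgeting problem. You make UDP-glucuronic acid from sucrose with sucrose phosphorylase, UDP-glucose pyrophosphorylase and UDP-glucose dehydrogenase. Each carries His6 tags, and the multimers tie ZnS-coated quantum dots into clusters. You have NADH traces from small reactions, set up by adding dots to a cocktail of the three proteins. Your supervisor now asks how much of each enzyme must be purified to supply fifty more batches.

Most people would scale directly from those traces, but that builds a potentially slow preparation into every batch. Tagged proteins grab the surface fast and hold on, so their order of arrival probably decides who sits beside whom. Following the pathway tends to give the most flux, a cocktail gives less, and going backward gives the least.

So settle the assembly before the budget. Put the dots in buffer and add the phosphorylase. Mix gently and give it 10 minutes. Do likewise with the pyrophosphorylase, and then the dehydrogenase. In another tube, alternate a third of the dots with each enzyme, keeping 10 minutes between additions. With quantum dots, this can lift flux again, presumably by offering each newcomer bare surface.

Not every laboratory sees these gains, so test both beside the cocktail and free enzymes. Use triplicates, equal enzyme concentrations and one final incubation time, and do not shake. Base your protein estimate on the winner, and confirm it at batch concentration and duration, because the advantage belongs mainly to low nanomolar enzyme and early times.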